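A silent sensor invites the conclusion that nothing has bound. Yet in transistors that detect cortisol through short DNA strands, a strand can bind at 25 °C without signalling and respond well when cooler or warmer. Temperature probably changes how much it refolds.

Similarly, some fungal enzymes cleave a fluorescent ester unaided but seem inactive with glutathione, the additive that accelerates their relatives. It probably competes for an overlapping site. Both screens reject working candidates because of one fixed condition.

Consider a worked case.

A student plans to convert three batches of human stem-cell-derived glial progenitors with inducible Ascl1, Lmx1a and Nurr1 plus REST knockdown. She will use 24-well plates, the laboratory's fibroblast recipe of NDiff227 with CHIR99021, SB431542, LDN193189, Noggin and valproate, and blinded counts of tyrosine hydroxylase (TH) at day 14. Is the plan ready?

It carries a fixed condition over to a different kind of candidate, which may work best elsewhere. The base medium corresponds to the sensor's temperature, and the cocktail to glutathione. That the glia suffer is a fact about these cells, and the reason is untested. All three batches would look poor, and their agreement would make the underestimate convincing.

Unlike the enzyme assay, this plan needs both a new base and fewer additives. She should add 2 µg/mL doxycycline the day after transduction and keep it throughout. On day 3 she should switch to B27/Neurobasal with growth factors and omit all five additives. Limited evidence puts the gain in TH efficiency at roughly twelvefold. CHIR99021 should be reserved for her fibroblasts, which benefit from it and prefer an N2-supplemented DMEM/F12:Neurobasal base.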